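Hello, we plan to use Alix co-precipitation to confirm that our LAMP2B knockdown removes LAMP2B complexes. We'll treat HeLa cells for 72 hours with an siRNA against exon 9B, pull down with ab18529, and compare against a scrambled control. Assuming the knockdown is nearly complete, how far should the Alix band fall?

You are removing one of two similar proteins and trusting an antibody to ignore the survivor. If it doesn't, the survivor and everything bound to it keep the signal up, however well the removal works.

Your siRNA spares LAMP2A, which associates with Alix and CD63. I suspect the band will be faint to begin with and may hardly fall, making a good knockdown look like a failure.

The reason is that ab18529 can capture substantial LAMP2A, probably by binding it directly, so the Alix may never have been LAMP2B's. Confirm knockdown by isoform-specific RT-qPCR, and blot both eluates with anti-LAMP2A ab18528. LAMP2A persisting after knockdown would point to cross-reaction. Before treating Alix as a marker of LAMP2B complexes, repeat the pulldown in exon 9A knockout cells that retain LAMP2B and Alix, and see whether it still comes down.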